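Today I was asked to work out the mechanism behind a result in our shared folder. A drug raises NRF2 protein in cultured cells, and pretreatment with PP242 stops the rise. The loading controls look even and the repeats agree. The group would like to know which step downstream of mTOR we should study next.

Every blot relies on one inhibitor. PP242 can suppress NRF2 induction in HEK293T cells where Torin1, rapamycin and starvation don't, so I suspect another target. Fast NRF2 turnover doesn't prove mTORC1 dependence. Reports are few and conflicting, so I'll check here before pursuing mechanisms.

I'll compare all four treatments with vehicle, measuring the loading-normalized NRF2 gain over unstimulated controls after four hours. Above all, I'll match Torin1 and PP242 for phospho-S6K and phospho-4E-BP1 suppression. A shared block earns genetic follow-up on mTOR, while a block confined to PP242 is probably off-target.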